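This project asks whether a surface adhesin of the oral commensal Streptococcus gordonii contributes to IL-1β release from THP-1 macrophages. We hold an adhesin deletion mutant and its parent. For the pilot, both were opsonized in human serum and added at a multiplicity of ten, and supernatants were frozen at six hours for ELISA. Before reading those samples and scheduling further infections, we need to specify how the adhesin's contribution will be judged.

Most analysts would first compare mean IL-1β and read a tie as no contribution. Yet equal multiplicity does not guarantee equal intracellular dose. If release were proportional to load, a mutant ingested twice as readily but half as active would look normal, however tight the replicates. We will therefore proceed as follows.

1. We will test both strains, opsonized and unopsonized, in each run, plating the inocula and comparing growth in infection medium.
2. After brief centrifugation, we will allow 30 minutes of uptake and apply antibiotics for one hour, having confirmed extracellular killing of both strains.
3. We will wash, gently lyse, and count colony-forming units (CFU). Percent uptake equals 100 × intracellular CFU / inoculum CFU.
4. Parallel wells will remain in antibiotics until six hours, each supplying both IL-1β and CFU. Percent survival equals 100 × final CFU / initial intracellular CFU.
5. We will stain bacteria green before permeabilizing the macrophages and red afterward. Red-only bacteria are internal, including those killed too quickly to form colonies.
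6. Every strain and opsonization combination will be run with cytochalasin D or vehicle, with the block verified by staining.

Interpretation depends chiefly on the last step, because extracellular bacteria can induce IL-1β and opsonization can itself suppress it. Equal release with excess intracellular mutant will suggest a masked contribution only if blocking lowers release, or if titrating inocula to matched loads exposes a deficit. Attributing unequal release to uptake will require the same controls. If a verified block changes nothing, we will not invoke uptake. A deficit confined to unopsonized wells will not suffice, nor will IL-1β divided by CFU, which presumes linearity.

If uptake, survival, and release all agree, we will report no detectable contribution at comparable load, allowing that redundant stimuli could conceal activity. A tie in the pilot alone would show only similar release at equal opsonized input.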